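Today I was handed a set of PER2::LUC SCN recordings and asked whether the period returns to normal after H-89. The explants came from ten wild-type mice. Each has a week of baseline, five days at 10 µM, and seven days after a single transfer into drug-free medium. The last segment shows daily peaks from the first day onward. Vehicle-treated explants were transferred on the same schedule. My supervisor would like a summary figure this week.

The usual approach is to wash out once and score what follows, which can underestimate recovery. That happens in Bmal1-null explants, which often need a second medium change after days in H-89. Mine are all wild type, with intact cellular clocks, and they are already cycling, so one washout is enough.

I will subtract drift, skip the first peak after transfer and measure the remaining peak-to-peak intervals. Then I will plot each explant's change in period from baseline alongside the vehicle group. The recordings I have are sufficient for the figure.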